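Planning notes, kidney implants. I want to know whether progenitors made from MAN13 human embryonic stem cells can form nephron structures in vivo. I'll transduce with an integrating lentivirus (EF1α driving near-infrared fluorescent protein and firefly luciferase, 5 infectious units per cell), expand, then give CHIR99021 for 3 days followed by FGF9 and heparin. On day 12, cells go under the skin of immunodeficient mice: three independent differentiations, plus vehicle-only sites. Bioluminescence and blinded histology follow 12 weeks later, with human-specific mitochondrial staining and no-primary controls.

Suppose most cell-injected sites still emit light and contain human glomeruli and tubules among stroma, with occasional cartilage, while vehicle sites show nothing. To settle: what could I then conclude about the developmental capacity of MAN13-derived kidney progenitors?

I'll follow the cells from the dish to the section. At five infectious units per cell, many will carry several integrations, so could insertion or reporter expression change their fate? To mislead me, labelling would have to confer kidney-forming ability that MAN13 otherwise lacks. Scattered insertions in a pooled population are very unlikely to do that, and toxicity would reduce the yield without inventing glomeruli.

During differentiation, some cells become nephron progenitors while others become stroma or other mesoderm. After injection, many die and some survivors may silence the reporter. Any remaining labelled cell can glow, including cartilage, so light tells me about survival. The evidence for nephrons comes from histology. Could those structures be mouse tissue? The host can supply vessels and stroma, but skin doesn't make glomeruli, and the human mitochondrial staining and empty vehicle sites settle their origin.

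I could conclude that day-12 MAN13-derived populations contain progenitors whose descendants survive 12 weeks in vivo and form glomeruli and tubules, even outside the kidney. The occasional cartilage indicates some off-target differentiation. That establishes the population's capacity to form nephron structures, while filtration, full maturity and the potency of individual cells remain separate questions.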